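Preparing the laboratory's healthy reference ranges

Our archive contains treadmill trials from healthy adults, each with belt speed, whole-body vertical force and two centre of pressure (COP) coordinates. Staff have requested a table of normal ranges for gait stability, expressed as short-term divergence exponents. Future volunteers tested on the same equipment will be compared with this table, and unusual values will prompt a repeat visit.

Base the ranges on slopes fitted across 10–90% of each curve's rise. A universal stride window would build plateau into the force range and leave much of the COP rise unmeasured.

1. Standardise stride count, resampling and embedding procedures, because newcomers must be processed identically.
2. Follow mean log neighbour separation, y(t), to its plateau. Rapid growth lasts around 0.5–0.75 stride for vertical force and 1.5–2 strides for mediolateral COP. Anteroposterior COP takes longest, which its stepwise repetition would not suggest. Verify these loosely established timings in the archive.
3. Find where y first exceeds y(0) by 0.1R and by 0.9R, with R = max(y) − y(0). Fit between those points so that every slope describes a corresponding portion.
4. Review overlays, because a dominant slow tail invalidates the rule.
5. Shift thresholds and curve length modestly and see who gets flagged, since better reliability is unproven.
6. Examine speed before setting limits, as it may influence vertical and anteroposterior values.
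7. Tabulate step or stride fits separately to permit comparison with published ranges.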